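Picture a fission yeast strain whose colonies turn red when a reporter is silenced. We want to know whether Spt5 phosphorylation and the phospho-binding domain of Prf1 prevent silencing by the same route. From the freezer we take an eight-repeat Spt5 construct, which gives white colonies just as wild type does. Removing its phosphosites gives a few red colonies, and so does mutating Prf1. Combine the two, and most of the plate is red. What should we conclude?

Rebuild that double mutant with all eighteen native repeats, each substituted, at the endogenous locus before you assign any pathway. Your red strain is really a triple mutant, because shortening counts too. It can turn epistasis into strong synergy even when the short control looks normal and the phosphosite mutant behaves alike at both lengths. So compare the full-length double with its full-length singles. If it resembles the stronger single, that supports one pathway, with length buffering the combined defect. If synergy persists, separate contributions become more plausible, though still unproven.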